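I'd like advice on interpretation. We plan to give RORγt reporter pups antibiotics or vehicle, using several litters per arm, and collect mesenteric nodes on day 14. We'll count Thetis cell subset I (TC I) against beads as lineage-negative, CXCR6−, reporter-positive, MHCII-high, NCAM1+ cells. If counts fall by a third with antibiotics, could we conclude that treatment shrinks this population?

A quirk of one litter would be the first objection, but you have several in each arm. My hesitation is that cells must clear a brightness threshold before you examine them at all.

Treating weak signals as nothing can remove much of what you are studying. People who model genomes find this when they drop rare contacts between chromosomes as noise: collectively those contacts matter, and the modelled chromosomes end up misplaced.

Your weak signals are the TC I themselves, the dimmest Thetis subset for RORγt. If antibiotics merely lowered its expression, cells would slip out of your gate while remaining in the node. You could conclude only that reporter-positive TC I had declined.

Even without treatment, that gate misses 40–50% of TC I here, and fate mapping fails to retrieve most of them. Don't double the counts, since the missing share may differ between arms. Remove the reporter requirement, keep your other gates, and count all the NCAM1+ cells. Report the total and both reporter fractions for each pup, and base any claim of shrinkage on the total.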